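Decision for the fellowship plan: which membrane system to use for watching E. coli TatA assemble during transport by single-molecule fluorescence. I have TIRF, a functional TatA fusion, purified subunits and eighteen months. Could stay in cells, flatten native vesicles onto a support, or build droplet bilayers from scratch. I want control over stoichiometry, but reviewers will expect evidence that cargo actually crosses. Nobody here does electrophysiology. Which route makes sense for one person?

Stay in cells. Transport already works there, whereas reconstituting active Tat could consume all eighteen months.

- Express the TatA fusion near native levels and count subunits by intensity against a calibrated standard.
- Titrate TatA against TatBC for approximate stoichiometric control, and trigger assembly by inducing substrate.
- Show crossing by periplasmic fractionation under matching conditions, with twin-lysine, tatC deletion and cytoplasmic leakage controls.

Keep TatE or some untagged TatA available, since fusions often transport poorly alone.

Flattened vesicles suit binding studies but won't reliably hold a proton motive force. Droplet bilayers offer voltage and composition control, so make them a stretch aim with an electrophysiology collaborator. Your purified subunits will probably also need the E. coli glycolipid MPIase, which appears to recruit precursors, so first test transport in energised proteoliposomes with and without it.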